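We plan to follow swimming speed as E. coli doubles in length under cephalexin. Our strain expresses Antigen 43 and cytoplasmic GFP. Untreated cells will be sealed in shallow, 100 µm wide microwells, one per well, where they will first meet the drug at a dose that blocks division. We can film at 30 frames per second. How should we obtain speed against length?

A drug used to change shape can bring other changes with it, which then get blamed on shape. Cephalexin can markedly increase clumping through Antigen 43, which is why dense suspensions of such strains are compared in a validated Δflu mutant lacking that adhesin. But aggregation takes at least two cells. Yours are alone before treatment starts and cannot divide, so they never have a partner.

Use your present strain and ordinary single-cell tracking. Record short movies at intervals, locate the cell in each frame, and measure its long axis when it lies flat. Calculate speed during runs away from the side walls, and plot it against length for each cell.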